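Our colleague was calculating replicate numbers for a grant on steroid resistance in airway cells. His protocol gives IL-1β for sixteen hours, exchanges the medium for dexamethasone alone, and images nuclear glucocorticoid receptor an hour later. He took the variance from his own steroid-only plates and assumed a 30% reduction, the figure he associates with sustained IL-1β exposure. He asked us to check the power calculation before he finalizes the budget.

The assumed effect belongs to a different schedule. A reduction of about 30% is reasonable when IL-1β is present overnight and throughout the steroid challenge. His medium exchange removes it, and inhibition appears to need ongoing signaling as well as prior exposure. He should expect little or no reduction, so the calculation overstates his power. Required replication scales roughly with the inverse square of the effect, which makes extra plates a poor remedy.

He should first list what each medium contains, both in his protocol and in the source of his estimate. He should then add IL-1β to the dexamethasone medium and power the comparison of that continuous arm with steroid alone. The budget should also cover pretreatment-only and co-treatment-only arms, plus vehicle and cytokine-only controls, all with identical medium changes.

Because the 30% figure rests on one cell line, he should pilot the design. Calculating 100 × each arm's nuclear intensity / steroid-only nuclear intensity across independent experiments will give him an effect and variance that fit his own cells.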